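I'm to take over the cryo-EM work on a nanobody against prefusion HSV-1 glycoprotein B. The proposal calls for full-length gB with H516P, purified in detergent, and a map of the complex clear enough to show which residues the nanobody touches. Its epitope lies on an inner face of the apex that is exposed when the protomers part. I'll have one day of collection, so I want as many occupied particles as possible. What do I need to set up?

First I should make sure the construct gives the state I need. In full-length, detergent-solubilized gB, H516P traps the open, primed trimer. That defeats a project aimed at closed gB, for which I'd leave out the central-helix prolines and use wild type or S392C/A527C.

But this nanobody needs the apex parted, so a uniformly open sample is exactly what I want. Wild type would start with only about a tenth of its particles open, and the disulfide version would hide the epitope. The proposal has the right construct, and I can work through it in the ordinary way.

1. I'll sequence the plasmid to confirm H516P and an intact tethering helix around residues 90–105.

2. I'll express residues 31–904 in Expi293F cells, using a signal peptide and an N-terminal 3×FLAG tag.

3. I'll solubilize in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C, clear the extract, and capture the protein on anti-FLAG resin. Size exclusion in detergent will separate trimers from aggregates.

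4. I'll add nanobody in molar excess over the protomers, incubate on ice, and freeze grids. Screening for ice thickness and a good spread of views beforehand will protect my collection day.

5. After collection, I'll remove junk in 2D and subclassify the prefusion-like particles in 3D. Against the closed and open wild-type models, I expect a match to the open one, with its cracked apex and kink near residue 511.

6. I'll sort by nanobody occupancy without imposing symmetry, since there may not be room for three copies, and then refine the bound site locally.

7. I'll build the interface and describe it as a complex with open, primed gB.

H516P stays in, and I'll start expanding cells for the transfection this week.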